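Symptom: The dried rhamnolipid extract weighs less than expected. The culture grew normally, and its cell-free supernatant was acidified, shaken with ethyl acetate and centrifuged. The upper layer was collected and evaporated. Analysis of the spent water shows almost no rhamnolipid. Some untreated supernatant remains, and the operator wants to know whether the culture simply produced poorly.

The usual response is to add more acid and extract the water again, but that water has nothing left to give. Product may instead be caught in an interphase, a layer at the liquid boundary that probably consists of proteins and peptides. Both excessive and insufficient acid encourage it.

To diagnose the loss, assay the untreated supernatant and both phases by HPLC, and multiply each concentration by its measured volume. Divide organic mass by starting mass to get recovery. Whatever is absent from both liquids is presumably in the interphase. Blame the culture only if the starting mass is itself low.

To correct it, bring fresh supernatant to pH 3.0 with HCl, reversing any overshoot with NaOH. Add one fifth of its volume of ethyl acetate, shake for 30 minutes at room temperature and about 250 rpm, and centrifuge. Keep any boundary material until the product is accounted for.

The exact optimum is uncertain. If the layer persists, compare recovery in triplicate at pH 2, 3, 4 and 5. Peptide-rich broth may need replacing with minimal medium.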